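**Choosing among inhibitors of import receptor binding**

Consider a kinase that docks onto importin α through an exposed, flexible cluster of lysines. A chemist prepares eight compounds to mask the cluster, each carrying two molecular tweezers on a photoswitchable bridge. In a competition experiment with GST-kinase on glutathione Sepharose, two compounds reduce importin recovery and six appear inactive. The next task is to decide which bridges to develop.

Those six may still be inhibitors, because such compounds can bind the resin, and a pull-down then favours those that do not. Compare all eight without beads. Preincubate a fluorescent peptide spanning the cluster (50 nM) with each compound (20 µM), then titrate importin at constant peptide and compound concentrations, measuring anisotropy. Add compound first, as a tight complex may resist displacement. Fit the curves and divide each apparent KD by the compound-free value. Develop the bridges giving the largest reproducible increases, treating statistically unresolved candidates as equal.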